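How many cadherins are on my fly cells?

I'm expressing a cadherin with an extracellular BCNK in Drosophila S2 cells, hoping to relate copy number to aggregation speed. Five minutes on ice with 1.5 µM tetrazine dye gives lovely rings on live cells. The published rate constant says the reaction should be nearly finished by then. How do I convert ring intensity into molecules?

That constant can mislead you. Live-cell labeling slows sharply after one or two minutes, and around four-fifths of sites may stay unlabeled. Longer, warmer or stronger staining helps only modestly, and stronger staining risks toxicity.

Measure your yield against a cytoplasmic eGFP fusion. Using your imaging settings, get per-molecule brightness for eGFP and BCNK-treated dye by fluorescence correlation spectroscopy. For each color in the same ring, molecules = mean photon counts / (pixel dwell time × brightness). Divide the eGFP number by 0.8 for dark copies. Dye number over that total is your yield. Experience varies among labs, so test this in S2 cells.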